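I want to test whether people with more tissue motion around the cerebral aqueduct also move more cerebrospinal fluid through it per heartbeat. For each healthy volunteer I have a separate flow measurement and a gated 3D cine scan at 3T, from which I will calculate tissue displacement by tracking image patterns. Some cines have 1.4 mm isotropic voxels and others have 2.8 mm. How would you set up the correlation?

Build it from the 1.4 mm cines only. In human brain cine, 3D q-aMRI optical flow reports larger displacements once voxels exceed about 1.8 mm, even with the matrix and physical smoothing matched. Your 2.8 mm volunteers would be shifted up the motion axis by their protocol, which could create or obscure a relationship with flow.

Process the fine scans identically, extract apparent displacement in millimetres from the same region beside the aqueduct, and correlate it with fluid volume per beat. To include the other volunteers, rescan them at 1.4 mm.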